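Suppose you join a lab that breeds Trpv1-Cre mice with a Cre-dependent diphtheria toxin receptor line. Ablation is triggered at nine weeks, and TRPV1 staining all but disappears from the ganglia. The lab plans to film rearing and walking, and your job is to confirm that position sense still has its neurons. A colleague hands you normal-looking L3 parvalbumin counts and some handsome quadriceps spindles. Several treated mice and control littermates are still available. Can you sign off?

You need more tissue first. Although the cells were killed in adulthood, Cre began switching on the receptor in the embryo. At that stage some proprioceptors express Trpv1, and they go on to supply back muscles. Adult TRPV1 staining cannot show you that history.

Now do the arithmetic. The drop in a pooled count equals the subtype's share times the fraction killed. Back-type cells are around 10% of proprioceptors at L3-L4 and 60% in the mid-thorax. Kill half, and you lose 5% in one place and 30% in the other, while the quadriceps looks perfect. Where you sample matters most.

First, dissect T6-T9 and L3-L4 ganglia into separate tubes, from treated mice and littermates. Count parvalbumin neurons per ganglion, ideally with Runx3 to exclude skin mechanoreceptors.

Second, stain erector spinae alongside the quadriceps for VGLUT1 and neurofilament. Count innervated spindles and tendon organs in matched regions. Give absolute numbers, because an absent spindle never enters a percentage.

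Third, stain thoracic and lumbar cord for VGLUT1 and ChAT. Count boutons on motor neuron somata and proximal dendrites, keeping the median column, which serves the back, apart from the lateral column, which serves the limbs. A lumbar section conveniently gives you both.

Fourth, if the answer is unclear, pair parvalbumin with in situ probes: Tox for back, C1ql2 for abdomen, and Gabrg1 plus Efna5 for limb. Try them on adult controls first, since they were validated in embryos and newborns.

Selective damage should show up as fewer back endings and median column boutons, with limb measures preserved. How many cells actually die is not established, and the lineage may cover only some back proprioceptors. Estimate your expected loss by crossing the driver to a reporter and scoring labeled proprioceptors at each level. If these neurons are missing, you cannot blame altered rearing on lost pain and temperature sensation alone.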